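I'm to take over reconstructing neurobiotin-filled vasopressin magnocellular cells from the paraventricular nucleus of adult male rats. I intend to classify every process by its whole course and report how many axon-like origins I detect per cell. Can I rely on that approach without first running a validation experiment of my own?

Yes, because I will be describing what I can trace, and that description holds whether or not the extra processes prove to be true axons. These cells can have several axon-like origins on the soma or proximal dendrites, so stopping at the first would undercount them. I'll follow everything at 100×, looking for pituitary-bound axons and for separate fibers with long, untapered courses, extensive beaded branching or vesicular glutamate transporter 2. Collaterals and ambiguous short beaded processes get their own tallies. Wherever two or more independent origins qualify without gaps, I'll write "multiple axon-like processes".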